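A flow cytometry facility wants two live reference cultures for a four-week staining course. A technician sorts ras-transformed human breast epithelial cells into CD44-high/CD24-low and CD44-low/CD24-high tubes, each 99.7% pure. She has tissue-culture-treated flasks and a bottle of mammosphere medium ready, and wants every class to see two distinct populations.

**What will the later classes probably see?**

They will see one mixed culture. Once attached in that medium, stem-like cells yield epithelial CD44-low/CD24-high offspring inside two weeks, and sorted non-stem cells perish.

**What should she feed them instead?**

She should use 1:1 DMEM:F12 containing foetal calf serum (10%), EGF (10 ng/mL), insulin (10 µg/mL) and hydrocortisone (0.5 µg/mL). Both attached populations can then stay distinct for around a month.

**Can she count on that?**

No, because laboratories disagree. She should rehearse for 14 days with both fractions in each medium, checking viability, morphology and staining.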